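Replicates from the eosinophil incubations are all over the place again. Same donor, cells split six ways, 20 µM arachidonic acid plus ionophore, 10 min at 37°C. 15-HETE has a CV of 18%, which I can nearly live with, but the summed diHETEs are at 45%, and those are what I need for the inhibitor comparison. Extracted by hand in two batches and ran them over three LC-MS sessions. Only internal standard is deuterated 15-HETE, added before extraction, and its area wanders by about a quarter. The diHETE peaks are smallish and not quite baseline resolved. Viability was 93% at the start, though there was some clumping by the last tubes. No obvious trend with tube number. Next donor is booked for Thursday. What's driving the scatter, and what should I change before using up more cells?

The likeliest driver is the diHETE measurement: small, overlapping peaks, measured across sessions against a standard that doesn't track them. Before Thursday, sort your results by session and extraction batch, then inject pooled leftover extract six times. Large scatter there implicates the LC-MS or integration, while tight results point to session differences or earlier steps.

1. Improve the measurement first. Reconstitute in half the volume, flatten the gradient and integrate the cluster with consistent boundaries. Run everything in one randomised session, with a pool every five or six injections.

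2. Correct for extraction losses by adding 1 to 2 ng of deuterated LTB4 with the quench, using two volumes of cold methanol. Dilute to below 15% methanol before any C18 cartridge, since diHETEs break through before 15-HETE. Extract in one batch, away from bright light. Six spiked blanks will test this without cells.

3. Clumping could add uneven cell numbers and activation. Hold cells without calcium and magnesium, mix gently before each aliquot, and restore both during a five minute prewarm. Stagger starts and stops so timing is identical.

If the pool's CV is under about 15%, go ahead with vehicle and inhibitor in at least triplicate. Otherwise, run fewer conditions with more cells per tube and hold the extracts at minus 80°C until the method behaves.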